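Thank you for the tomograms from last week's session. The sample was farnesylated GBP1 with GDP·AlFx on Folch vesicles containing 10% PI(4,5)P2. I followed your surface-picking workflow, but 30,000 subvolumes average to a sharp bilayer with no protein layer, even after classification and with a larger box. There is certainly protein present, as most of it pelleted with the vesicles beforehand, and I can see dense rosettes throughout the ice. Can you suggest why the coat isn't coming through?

Most likely the vesicles are bare and your GBP1 is in the rosettes. With GDP·AlFx, farnesylated GBP1 either inserts its lipid tails into a membrane or self-assembles around them into discs and stacks, which pellet without binding membranes. Folch vesicles can favour the free assemblies, even with extra negative charge from PI(4,5)P2 or PS. This lipid preference varies between labs, so check it with your own batch.

1. Inspect a few denoised tomograms. A coat should appear as a fringe roughly 25 to 30 nm deep, whereas free rosettes are about 60 nm across with no central bilayer.

2. Repeat the pelleting without vesicles, and run a flotation with GDP·AlFx throughout the gradient. Protein that pellets alone and fails to float with the lipid confirms the diagnosis.

3. Remake the sample with fresh, small vesicles of brain polar lipid extract, which supports coats. If you need Folch, try adding 25% cholesterol. Compare binding with your current mixture by flotation.

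4. Mix freshly spun protein with vesicles first and add the activator last, so membrane is available as assembly begins. Try 2, 5 and 10 µM protein with 1 mg/mL lipid. Screen by negative stain before freezing more grids.

The less likely explanation is that only a few vesicles are coated and uniform picking has diluted them. If you find any, pick those alone, shift the box centre about 15 nm outwards and mask out the bilayer so it cannot dominate alignment. If you find none, further processing will not recover a coat.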